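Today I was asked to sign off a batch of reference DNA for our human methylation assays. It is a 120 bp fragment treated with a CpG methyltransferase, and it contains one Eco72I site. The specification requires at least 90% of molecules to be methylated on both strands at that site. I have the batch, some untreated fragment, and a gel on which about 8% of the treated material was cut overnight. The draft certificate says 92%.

Eco72I only partly cuts a site that is methylated on one strand. At 1.8 units per pmol for 16 hours at 37 °C, it cuts unmethylated DNA completely, hemimethylated DNA roughly halfway, and fully methylated DNA hardly at all. The surviving 92% may therefore include molecules that fail our specification. Neither the catalog's sensitivity label nor a unit calculation tells me how many.

First, I'll order both strands with and without the methyl group, keeping the flanks found in our fragment. From these I'll anneal unmethylated, top-methylated, bottom-methylated and fully methylated duplexes.

Second, I'll start from the conditions above and adjust until the unmethylated duplex is completely cut while the fully methylated one is spared.

Third, I'll measure h, the fraction cut, for each hemimethylated duplex on a 20% polyacrylamide gel with 8 M urea. That gel counts nicked strands as cut, so if I score the batch by double-strand cleavage, I need h from a native gel too. I can't simply assume one half, which is a rough estimate for short duplexes at a single dose and time. Nor is it a relative rate that I could scale to another incubation.

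Fourth, I'll digest the batch again with matching time, buffer and units per site. Its cut fraction is approximately C = N + hH, where N is the unmethylated share and H is the hemimethylated share. Incomplete methylation thus lies between C and C/h, and I'll use the smaller h if the strands differ. With C at 0.08 and h at 0.5, the batch would be 84% to 92% fully methylated, which does not establish a pass. At that h, I need C to be 0.05 or less.

Finally, I'll check that MspJI cuts the batch and spares the untreated fragment. This confirms methylation without proving that both strands carry it.

If the lower bound stays below 90%, I'll have the batch remethylated and test it again before signing.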